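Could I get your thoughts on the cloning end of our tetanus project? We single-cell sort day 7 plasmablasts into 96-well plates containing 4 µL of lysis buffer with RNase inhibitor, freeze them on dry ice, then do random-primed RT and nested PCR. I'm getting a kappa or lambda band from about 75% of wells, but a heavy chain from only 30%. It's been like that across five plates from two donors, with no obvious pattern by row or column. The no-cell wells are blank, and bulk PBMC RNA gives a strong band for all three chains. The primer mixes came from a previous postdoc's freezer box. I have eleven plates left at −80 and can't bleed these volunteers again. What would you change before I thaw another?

I'd replace the heavy chain primers first. Your light chain recovery suggests the sort, lysis and RT are working, and bulk RNA is abundant and diverse enough to amplify with a poor mix.

The likely causes, in order, are:

- The mix is degraded or misses some VH families. Order a fresh published set, such as Tiller 2008, for both rounds.
- Somatic mutation is disrupting forward priming, as tetanus recall plasmablasts are heavily mutated. Try leader primers, which bind less mutated sequence.
- The reverse primers cover only IgG. Tetanus responses are mostly IgG, but an unbaited plasmablast gate can contain plenty of IgA cells, so add alpha and mu primers.

Test these on leftover cDNA from 16 wells that gave only a light chain and eight that gave both. Compare the old mix, fresh mix, leader primers, and fresh mix with all three isotypes, using 2 to 3 µL of cDNA and 40 to 50 cycles per round. Sequence a few rescued bands to confirm them. If you have no cDNA left, practise on memory B cells sorted from any donor.

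Thaw another plate once heavy chain recovery approaches 60 to 70%, and rerun the first five too. If nothing helps, try template-switching RT on practice cells, since it avoids V primers altogether.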